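A label brings its own bulk, charge and stickiness, so it can change what its carrier does while routine checks look normal.

In worms, a fluorescent tag slightly weakens the developmental protein LIN-28, although its abundance and the animals look ordinary. Mutations that overproduce the protein then seem harmless, even though they disturb development in untagged worms.

In RNA research, light-activated probes attach permanently to the RNAs that a small molecule binds. A built-in capture tag can bring down enough unrelated RNA to bury the real target, probably because the tag or its linker clings to RNA. In both cases, the label helps to decide the result.

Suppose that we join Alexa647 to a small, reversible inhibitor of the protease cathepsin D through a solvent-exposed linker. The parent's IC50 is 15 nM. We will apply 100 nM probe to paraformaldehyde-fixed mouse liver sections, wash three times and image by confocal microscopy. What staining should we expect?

Here too, a modified molecule is being trusted to act like the original.

| Carrier | Addition | Reassuring sign | Hidden change |
|---|---|---|---|
| LIN-28 | Fluorescent protein | Normal abundance | Less activity |
| RNA ligand | Capture tag | Binding portion unchanged | More stray capture |
| Inhibitor | Dye of similar size | Exposed linker | Possibly either |

The parent's potency therefore cannot predict the image, and a dark section might be misread as lacking enzyme. On one inhibitor of the related protease BACE1, Alexa647 gives a probe over 100 times weaker than the rhodamines Alexa488 and Alexa568 do. It stains live overexpressing cells but fails after fixation.

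For cathepsin D this is only a suspicion, so settle binding before considering autofluorescence. Make an Alexa488 conjugate too, and assay both beside the parent, including probe-only wells. Try them at 100 to 300 nM on the fixed liver itself, and keep one whose signal disappears after preincubation with about 2 µM unlabelled inhibitor.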